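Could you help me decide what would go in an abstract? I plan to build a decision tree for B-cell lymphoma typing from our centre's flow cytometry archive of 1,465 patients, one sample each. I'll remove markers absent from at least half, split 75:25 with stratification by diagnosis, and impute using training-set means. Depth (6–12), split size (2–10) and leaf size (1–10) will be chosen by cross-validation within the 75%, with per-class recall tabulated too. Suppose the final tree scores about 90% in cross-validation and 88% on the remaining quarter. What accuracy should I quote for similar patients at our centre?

A tree up to 12 levels deep with small leaves can learn quirks of its training samples, so the question is whether your final score could benefit from that. It cannot, because the held-out quarter plays no part in fitting the tree, choosing its settings or calculating the imputation means. With one sample per patient, nobody appears on both sides either. Any overfitting is therefore already paid for in the 88%.

The cross-validation figure may be slightly optimistic because you used it to pick the best settings. The two-point drop is compatible with that and with ordinary sampling variation. About 366 test patients give a standard error of roughly 1.7 percentage points, and your archive represents the population you want to describe.

Quote the held-out figure, with per-class recall alongside as space allows: "The decision tree achieved 88% accuracy (95% confidence interval approximately 84–91%) in a held-out test set of 366 patients from our centre."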